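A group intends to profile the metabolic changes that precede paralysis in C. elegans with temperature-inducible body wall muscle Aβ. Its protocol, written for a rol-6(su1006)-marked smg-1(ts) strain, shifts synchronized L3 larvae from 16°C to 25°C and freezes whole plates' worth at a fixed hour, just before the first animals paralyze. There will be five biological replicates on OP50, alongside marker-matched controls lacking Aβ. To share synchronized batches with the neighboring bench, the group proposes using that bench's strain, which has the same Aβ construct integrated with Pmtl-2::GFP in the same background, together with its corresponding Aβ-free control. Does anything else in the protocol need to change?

The harvest hour carries most of the weight in this protocol. It represents a biological state, just short of paralysis, and it was matched to that state in the roller strain. Keeping it assumes that the neighboring strain gets there at the same speed.

The shared construct and smg-1(ts) background mean that induction should work the same way, so there is no reason to alter the temperatures or the L3 shift. They do not guarantee the same timing, however. Separately integrated arrays generally differ in copy number and insertion site, which can change how quickly Aβ accumulates. The marker may matter too, because rol-6(su1006) twists the cuticle and the attached body wall muscles, changing how an animal moves and potentially when weakening muscle leaves it paralyzed. A nonroller might keep moving longer, although an expression difference could push onset either way.

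Could intestinal GFP or the loss of rolling distort the metabolite comparison itself? The corresponding Aβ-free control shares both features, so that is reasonably covered. The diet remains OP50, and sharing batches is harmless with five independently prepared replicates. But neither controls nor replication can rescue a mistimed harvest. If onset comes earlier, whole plates will include paralyzed animals, and the consequences of immobility and reduced feeding will be read as changes preceding paralysis. If it comes much later, the samples may miss the changes of interest. Once the worms are frozen, neither error is easy to recognize.

That risk justifies a few days of calibration. The group should adopt the GFP strain and its control, but reestablish the harvest hour before collecting samples. Using their own plates and incubator, they should shift a couple of synchronized batches and score paralysis every hour or two, beginning well before the old harvest time and continuing until onset is clear. If the first animals paralyze just after the existing hour, it can stay. Otherwise, they should move the harvest to the same margin before the new onset and freeze both strains at that time.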